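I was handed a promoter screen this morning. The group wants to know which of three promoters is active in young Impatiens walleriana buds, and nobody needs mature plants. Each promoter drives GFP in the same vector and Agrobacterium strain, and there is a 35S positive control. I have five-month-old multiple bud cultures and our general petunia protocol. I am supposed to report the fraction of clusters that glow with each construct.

A dark cluster tells me nothing about a promoter unless the DNA got in. The petunia protocol ends co-culture after two days, when impatiens buds are likely to show nothing even with 35S. They need six or seven days, so I could wrongly write off all three promoters.

Simply leaving the agar plates longer would risk overgrowth. I need almost dry paper, which keeps Agrobacterium in check for up to ten days. After a half-hour soak at OD600 0.5, I will remove the liquid and set ten 5 mm clusters per 100 mm dish on filter paper with about 40 µL of inoculation medium. They get six dark days at 24°C, and I will watch for desiccation.

Even then, I should expect most control clusters to stay dark. Since this timing has little independent support, I will first try 35S at three, five, six, seven and nine days, with four plates each and a repeat, all scored equally long after inoculation. Every promoter then gets the shortest duration that gives close to peak expression in healthy, growing tissue.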